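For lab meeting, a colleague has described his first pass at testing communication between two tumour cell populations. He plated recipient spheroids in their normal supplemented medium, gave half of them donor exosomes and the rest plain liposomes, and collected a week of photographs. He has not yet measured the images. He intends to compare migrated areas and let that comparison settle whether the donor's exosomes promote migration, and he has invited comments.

The images are worth measuring, and a clear increase would make extra groups less necessary. A flat result, though, would settle little. His recipients have been making exosomes all week in medium full of growth factors, and may already be responding as strongly as they can. I would have built in suppression and add-back from the first plate, as follows.

First, he should find a GW4869 concentration that these recipients tolerate for the whole week, with 10–20 µM as a starting range. He must also show that it reduces vesicle release per cell. The fall will be variable, and he should not count on more than roughly two thirds. Without a fall at a safe dose, the remaining work is uninformative.

Next, he should repeat his liposome group (A) and exosome group (B), and add GW4869 with liposomes (C) and GW4869 with exosomes (D). Every well needs the same DMSO. He should supply 10 µg/mL of exosomal protein from untreated donors at plating and every second day, maintain the inhibitor, and photograph daily for up to seven days.

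Finally, he should scale each area to time zero. The comparison that matters most is D − C, which asks whether donor exosomes bring lost migration back. B − A gives the effect of addition and A − C the effect of inhibition. If the latter is convincing, (D − C)/(A − C) gives the share recovered. Testing (D − C) − (B − A) over independent repeats shows whether suppression revealed a response.

If only the inhibited cells respond, his claim must be confined to recipients with reduced secretion. Claiming anything unique about the donor requires comparison with equal amounts of the recipients' own exosomes under inhibition.

This approach rests on few models and one drug, which also changes ceramide metabolism, so I would confirm it by RAB27A knockdown. I would also check proliferation, include a cell-free mock isolate and try leaner medium.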